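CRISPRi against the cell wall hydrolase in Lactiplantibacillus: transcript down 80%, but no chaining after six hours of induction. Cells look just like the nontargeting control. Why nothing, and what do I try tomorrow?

My best bet is that there is still enough hydrolase to separate the cells. The remaining 20% of transcript can be plenty, and enzyme made before induction stays on the wall until growth dilutes it. Six hours may be only a few doublings if the culture approached stationary phase.

In order, I would consider:

1. Too much enzyme remains. Keep cells induced and exponential for at least ten generations. If that fails, try a guide against the nontemplate strand near the start of the gene, or two guides together.
2. Handling broke the chains. Vortexing and pelleting can shear them, so mount culture directly with a cut tip.
3. Another hydrolase does the job. In L. plantarum, Acm2 is the main separation enzyme, while depleting others may alter cell shape or do nothing visible. If your target is something else, use an acm2 guide as a positive control.

Tomorrow, dilute the knockdown and nontargeting strains to an OD600 of about 0.005 in MRS with antibiotics, with and without your full inducer dose. Dilute again into fresh medium with inducer whenever they reach 0.3 to 0.5. Image at six hours and at the end of the day, then carry several serial dilutions overnight so that one is still growing next morning. If you can start an induced preculture tonight, you will save a day.

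Count cells per chain for about 200 cells per condition, since a shift from pairs to fours is easy to miss. Compare one gently mounted sample with a vortexed one, and save a late pellet for qPCR to check that repression held. Glance at the tubes before mixing too, because chained cultures often settle faster.

Chains that appear only late point to enzyme carryover, while chains seen only in the gentle mount point to shearing. If stronger, longer repression still does nothing, delete the gene or knock it down alongside acm2 to test for redundancy.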